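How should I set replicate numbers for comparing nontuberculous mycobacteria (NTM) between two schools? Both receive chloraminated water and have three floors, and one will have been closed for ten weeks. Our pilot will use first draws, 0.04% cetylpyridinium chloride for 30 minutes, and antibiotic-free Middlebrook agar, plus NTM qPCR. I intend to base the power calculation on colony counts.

That calculation assumes that the whole count belongs to one group. Anything else included adds a bias that replication cannot shrink. Rehydration scores suffer this way when drink minus urine counts stool water as retained, favouring poorly absorbed drinks.

Your extra is bacteria surviving decontamination, which could inflate the closed school's count and promise an effect needing too few replicates. High-background first draws can give under 10% confirmed NTM, against 75% or more from cleaner taps, even with high qPCR.

Add flushed samples and heterotrophic plate counts to the pilot, since thousands per millilitre warn of failure better than closure alone. Identify at least 10% of colonies at random by MALDI-TOF, multiply each sample's count by its own NTM fraction, and calculate replicates from those adjusted values.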